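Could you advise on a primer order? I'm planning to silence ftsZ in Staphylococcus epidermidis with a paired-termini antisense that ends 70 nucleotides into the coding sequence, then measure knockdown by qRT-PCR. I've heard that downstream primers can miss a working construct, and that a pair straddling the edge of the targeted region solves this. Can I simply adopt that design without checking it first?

Adopt it, but do check it. With yycF, binding-site signal can drop around a hundredfold while downstream signal scarcely shifts. Your gene may follow suit, though results aren't consistent across labs.

Put one primer near +20 and the other near +140, which avoids amplifying your antisense or plasmid. Run this and a downstream pair on induced RNA, uninduced RNA and a half-and-half mixture prepared before reverse transcription. A mixture well under the linear average signals interference. If that happens, or neither amplicon declines, measure FtsZ protein.

Order both pairs, and make the straddling one primary.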